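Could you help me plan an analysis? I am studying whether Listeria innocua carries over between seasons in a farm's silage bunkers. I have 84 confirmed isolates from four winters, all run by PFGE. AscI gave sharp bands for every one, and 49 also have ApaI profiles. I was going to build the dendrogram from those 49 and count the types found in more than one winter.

Build it from all 84 AscI patterns. ApaI can fail for every member of an L. innocua clone, so the 35 you would discard may include your longest-standing bunker strain. Give each failed isolate one more ApaI digest from a newly made plug, alongside a strain that ApaI reliably cuts. When that control works and the plug cuts with AscI, a second failure becomes part of the type's name: its AscI pattern plus "ApaI non-typeable". Count those types across winters with the others, noting that their matches depend on one enzyme.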